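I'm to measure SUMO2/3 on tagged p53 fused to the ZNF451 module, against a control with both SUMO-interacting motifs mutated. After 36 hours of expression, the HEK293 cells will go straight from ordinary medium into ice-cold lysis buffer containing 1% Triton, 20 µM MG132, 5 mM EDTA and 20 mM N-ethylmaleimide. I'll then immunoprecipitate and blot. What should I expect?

The obvious fear is losing conjugates to SUMO proteases, but N-ethylmaleimide disables those. What makes me pause is an inhibitor that could let other proteins tie up a shared ingredient, leaving mine short. In living cells, MG132 can lower this module's modification, probably by trapping SUMO2/3 elsewhere. Reports are mixed, so anyone dosing cultures should check against untreated wells.

But that competition needs time and working conjugation enzymes. My cells first meet the drug as they burst, when N-ethylmaleimide also inactivates the SUMO E1 and E2. With transfer stopped, the free SUMO supply no longer matters.

So I expect the usual result, with much more SUMO2/3 on the intact fusion than on the control. That control is sound, having lost both motifs, whereas a single mutant could stay active. I'll keep the buffer, harvest the untreated cells as planned, and divide each SUMO2/3 signal by its tag signal.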